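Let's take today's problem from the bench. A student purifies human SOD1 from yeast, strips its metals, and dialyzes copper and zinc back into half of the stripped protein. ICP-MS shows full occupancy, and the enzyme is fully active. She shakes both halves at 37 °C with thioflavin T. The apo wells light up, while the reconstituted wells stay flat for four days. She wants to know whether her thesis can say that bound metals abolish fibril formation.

It cannot yet, because copper can also catalyze irreversible oxidation of free cysteines, and both her checks would miss that. Such protein can fail to aggregate even where SOD1 metalated in cells does.

Above all, she needs protein that was never stripped. She should measure its metals, since copper sites are often underfilled, and count thiols in all three preparations. Incubate 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. On SDS-PAGE, each labeled cysteine shifts the band upward. If labeling falls below that of unstripped protein, look for intact mass gains of 32 or 48 Da, and try labeling again after reduction and reductant removal.

Next, challenge the samples where unstripped protein aggregates: pH 3, 1 M guanidine, 37 °C, shaking with a Teflon bead. Then strip the reconstituted protein again. If its thiols survived and aggregation returns, credit the metals. Otherwise, compare unstripped with apo-protein and report occupancy.

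Metals probably do protect, and oxidation's link to the block is only correlational. These controls test her particular preparation.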